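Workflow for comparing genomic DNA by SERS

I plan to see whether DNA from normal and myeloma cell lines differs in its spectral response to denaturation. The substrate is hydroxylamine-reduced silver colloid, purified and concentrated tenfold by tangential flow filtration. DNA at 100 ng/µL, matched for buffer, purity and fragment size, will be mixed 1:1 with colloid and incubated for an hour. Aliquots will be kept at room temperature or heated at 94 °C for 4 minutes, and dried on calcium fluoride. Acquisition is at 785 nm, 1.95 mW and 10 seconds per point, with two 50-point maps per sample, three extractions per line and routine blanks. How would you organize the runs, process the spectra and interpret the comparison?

Your signal comes mainly from bases in the gaps between silver particles, so it reflects both DNA contact and particle packing. Heating could alter the silver, but four minutes at 94 °C is mild for DNA-coated colloid, and drying probably dominates packing in both treatments. A change in enhancement would mostly rescale spectra in both lines. To mimic your result, it would have to change relative bands differently between lines despite matched buffer, purity and fragment size, which is unlikely. Heated and unheated blanks will show any background bands.

Reannealing could hide denaturation, but most genomic sequence reassociates far too slowly, and adsorption hinders it further.

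I would go ahead with one colloid batch, paired aliquots, fixed cooling and drying times, and interleaved maps at equivalent positions in each deposit. Remove spikes, correct baselines, normalize, and average to one spectrum per extraction and treatment. Then compare heated-minus-unheated spectra between lines, particularly near 730 cm⁻¹ for adenine and 790 cm⁻¹ for pyrimidines. If the DNAs respond alike, these difference spectra will coincide even if heating changes both. A consistent separation supports different heat-induced base exposure or adsorption in these lines, without by itself identifying methylation or a general myeloma signature.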